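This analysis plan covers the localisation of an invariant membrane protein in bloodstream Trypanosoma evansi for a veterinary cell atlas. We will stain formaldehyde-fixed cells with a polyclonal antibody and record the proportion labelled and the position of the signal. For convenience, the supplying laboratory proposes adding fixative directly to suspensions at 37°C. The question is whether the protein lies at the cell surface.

Cells should be chilled, pelleted, resuspended and fixed at 0°C for the primary analysis. In bloodstream T. brucei, direct 37°C fixation prevents polyclonal antibodies from detecting GPI-PLC and ISG-70 beneath the variant surface glycoprotein (VSG), and Triton does not reverse the loss. Our organism, coat variant and antibody may behave differently, but that effect is reason to check the supplier's proposal before accepting it.

One suspension will be divided, with half fixed directly at 37°C. The other half will immediately receive five volumes of ice-cold PBS (pH 7.5, with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine). It will be spun at 11,000 g for 2 minutes in a centrifuge precooled to 4°C and resuspended in the same cold buffer. An equal volume of ice-cold 6% paraformaldehyde will bring the fixative to 3%, and the tube will remain at 0°C for 10 minutes.

Both halves will be washed twice and settled on poly-lysine. Blocking in 5% BSA with 0.1 M methylamine will last an hour, primary incubation will run overnight, and secondary incubation will last an hour, all at room temperature. Each half will be stained both with and without 0.1% Triton X-100 in the block and primary. All four conditions will be imaged at identical settings.

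T. brucei stained for ISG-70 will provide a known shielded positive control, and a null mutant of the target will establish specificity. VSG and tubulin will not count as evidence of adequate fixation, since they can stain when shielded proteins do not.

Detergent-free signal confined to the cold preparation will suggest a shielded surface protein. An exposed, formaldehyde-sensitive epitope could give the same pattern, and we will confirm surface location by non-penetrating labelling.

Unless warm fixation preserves the target's signal, the atlas will use cold-prepared samples exclusively.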